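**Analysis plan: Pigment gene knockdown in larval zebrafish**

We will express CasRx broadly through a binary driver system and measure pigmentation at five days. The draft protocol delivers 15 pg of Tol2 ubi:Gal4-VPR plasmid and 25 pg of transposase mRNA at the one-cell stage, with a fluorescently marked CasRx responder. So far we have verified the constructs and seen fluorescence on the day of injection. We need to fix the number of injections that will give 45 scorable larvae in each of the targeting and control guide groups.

**1. Replace the driver before setting the sample size.** Both groups will receive QF-VPR with a QUAS responder. Under the drafted conditions, Gal4-VPR is expected to leave almost no larvae, while most should tolerate QF-VPR. Since VPR is common to both, the difference points to Gal4's DNA-binding domain. Enlarging the Gal4 groups would at best yield a few survivors that probably express little driver, making an effective guide look ineffective.

**2. Establish the dose locally.** The toxicity ranking comes from a single laboratory, and QF-VPR is itself harmful at high doses. We will pilot 1, 3, 7.5 and 15 pg in about 100 embryos per condition, drawn from three clutches. Every dose will include 25 pg of transposase mRNA, because omitting it can conceal toxicity.

**3. Identify the source of losses.** Siblings will receive transposase alone or a frameshifted driver with transposase. If neither is harmed, we will attribute driver-associated losses to the expressed protein.

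**4. Account for every embryo.** We will classify animals daily through day five as normal, deformed or dead, and report each clutch separately. The usable fraction is the number that are healthy and reporter-positive on day five divided by the number injected.

**5. Verify function.** We will measure reporter brightness and target transcript levels in survivors. A dose qualifies only if it gives both acceptable health and knockdown, since weak expression can be tolerated yet fail to support CasRx.

**6. Calculate injections.** Each group requires 45 divided by its usable fraction, plus a 20% margin. A fraction of one half would mean 108 embryos. A fraction near zero will trigger a redesign, applied to both groups alike.

**7. Specify the fallback.** If no dose qualifies, or we proceed to stable lines, we will use heat-shock QF-VPR, beginning with one-hour shocks at 37°C from day two. We will recheck brightness and knockdown in any offspring.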